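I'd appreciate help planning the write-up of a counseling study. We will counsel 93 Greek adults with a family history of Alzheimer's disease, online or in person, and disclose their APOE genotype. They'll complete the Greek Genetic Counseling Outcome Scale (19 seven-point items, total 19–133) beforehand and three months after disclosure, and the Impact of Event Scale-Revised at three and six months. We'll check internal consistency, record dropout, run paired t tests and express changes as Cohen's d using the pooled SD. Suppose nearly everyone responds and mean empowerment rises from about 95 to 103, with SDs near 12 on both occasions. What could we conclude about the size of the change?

The rise is 8 points, or about 0.4 per item, and dividing by the pooled SD of 12 gives a d of about 0.67. The question is whether the two occasions provide comparable measurements.

One concern is that scores could bunch against the upper limit at follow-up, shrinking the SD and inflating d. However, 103 lies 30 points, or 2.5 SDs, below the maximum of 133, where a roughly normal distribution would put under 1% of respondents. The SD is also unchanged, whereas substantial compression should reduce it. The undistorted SD would have to be 16 to bring d down to 0.5, and nothing here suggests that. Some individual items may reach their ceiling, but this would also tend to limit the observed gain.

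The comparison involves the same people and the same translation, with almost no dropout, so stable response habits should largely cancel. What does not cancel is everything else that happened between measurements, including learning the genotype, completing the questionnaire before and the passage of time. These limit attribution to counseling itself, but do not alter the size of the observed change.

Precision depends on the correlation between occasions. If it is roughly 0.5, the SD of the changes is about 12 and the standard error about 1.25, giving a 95% interval of roughly 5.5 to 10.5 points. The actual paired differences should supply the published interval.

The write-up can therefore report a moderate increase in self-reported empowerment three months after counseling and disclosure, amounting to 8 points or about two-thirds of a standard deviation. It should state that d uses the pooled SD, since values based on change-score SDs are not directly comparable, and describe the result as a within-group change. The Impact of Event Scale-Revised addresses distress after disclosure separately and does not affect this estimate.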